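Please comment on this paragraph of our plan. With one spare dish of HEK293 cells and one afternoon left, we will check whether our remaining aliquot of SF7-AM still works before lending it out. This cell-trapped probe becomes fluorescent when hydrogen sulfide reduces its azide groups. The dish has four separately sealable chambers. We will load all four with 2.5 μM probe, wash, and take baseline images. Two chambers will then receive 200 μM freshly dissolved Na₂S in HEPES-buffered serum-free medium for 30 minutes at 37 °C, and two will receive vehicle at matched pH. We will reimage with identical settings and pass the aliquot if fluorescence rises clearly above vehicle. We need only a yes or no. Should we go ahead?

Your check depends on enough sulfide staying around long enough to convert a visible share of the probe, so I would start with its escape. At pH 7.4, roughly a fifth to a quarter is volatile H₂S. In a sealed chamber with headspace three times the liquid volume, partitioning would remove only about a quarter of the total, leaving around 150 μM. Your separate seals also limit gas reaching the vehicle chambers. Oxidation will take some more, but a fresh solution, serum-free medium and a short exposure make exhaustion unlikely.

Could the reaction be too slow? Suppose the cells see an average of 100 μM for 1,800 seconds. Taking an assumed rate constant of 1 to 10 per molar per second for azide reduction, you would convert about 15% to 85% of the reactive groups. H₂S crosses membranes readily, and the starting probe is dim, so partial conversion should show. From general knowledge of this probe, your concentrations and timing are also within its usual working range.

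A false pass could come from the alkalinity of Na₂S, since the fluorescence or the cells might respond to pH. However, 0.2 mM is small against the usual 10 to 25 mM HEPES, and you have matched the vehicle. Uneven loading is exposed by your baseline images, while activation by the imaging light and dye leakage should affect the vehicle chambers too. None of these plausibly produces a clear rise in just the two treated chambers.

Finally, consider whether a spoiled aliquot could slip through. If its AM esters had hydrolysed, it would load poorly and wash away. If its azides were already reduced, it would start bright and gain little. Either failure, if extensive, would miss your criterion. A partly degraded aliquot might pass, but it would still be one that enters cells and reports sulfide, which is all you are asking. Two chambers per condition are enough for an effect meant to be obvious.

I am confident this will give you a usable yes or no. Go ahead as written.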